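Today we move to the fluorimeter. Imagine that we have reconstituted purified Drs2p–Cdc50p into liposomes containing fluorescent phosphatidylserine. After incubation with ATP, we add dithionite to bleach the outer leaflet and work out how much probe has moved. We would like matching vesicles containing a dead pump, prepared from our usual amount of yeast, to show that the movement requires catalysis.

Put E342Q in those vesicles. It stalls dephosphorylation, and you recover as much complex as with wild type. You might instinctively mutate the phosphorylated aspartate, but D560N drives down expression of both subunits. Your usual culture would give protein-poor liposomes, and their failure to flip lipid would say little about catalysis. We have no reliable figure for the shortfall, and other pumps may escape it. So before reconstituting, blot both subunits in eluates from equal culture volumes, alongside dilutions of wild type.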